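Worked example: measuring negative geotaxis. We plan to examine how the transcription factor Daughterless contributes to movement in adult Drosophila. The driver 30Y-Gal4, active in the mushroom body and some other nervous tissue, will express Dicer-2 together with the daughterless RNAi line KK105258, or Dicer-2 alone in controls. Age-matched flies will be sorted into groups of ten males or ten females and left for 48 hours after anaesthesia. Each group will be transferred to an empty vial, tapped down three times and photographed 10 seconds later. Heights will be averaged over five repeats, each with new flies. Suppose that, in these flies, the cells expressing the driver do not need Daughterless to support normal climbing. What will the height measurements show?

Tapping provokes flies to climb, and their height after 10 seconds reflects arousal, coordination and walking speed. The 48-hour recovery should remove the effects of anaesthesia, separating the sexes avoids mixing their different baselines, and fresh flies prevent fatigue from accumulating across repeats. Both genotypes carry the driver and Dicer-2. If the targeted cells do not need Daughterless for climbing, any difference must therefore come from something else associated with the RNAi line.

One candidate is off-target silencing. A long hairpin yields many small RNAs, and Dicer-2 enhances their production, so the control does not cover this possibility. To change the result, however, those RNAs would have to deplete another transcript substantially, and that transcript would have to be needed for climbing in these particular cells. KK hairpins were designed to limit such matches, and nothing given points to a relevant one. This is a possible exception, but a poor basis for predicting a defect.

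A second candidate is the insertion site. A minority of KK lines, roughly a quarter, carry an insertion at 40D that allows Gal4 to misexpress the neighbouring gene tiptop. An artefact would require both that this line carries that insertion and that misexpression in the 30Y pattern impairs climbing. The combination is less likely than not, and the insertion can be checked by PCR.

The expected result is that knockdown flies and controls reach about the same mean height within each sex, with overlapping values across the five repeats. Males and females may differ from each other, and genetic background may add a small offset, but no substantial knockdown deficit is predicted. If a clear deficit did appear, a non-overlapping hairpin and a 40D control would be the appropriate tests of its origin.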